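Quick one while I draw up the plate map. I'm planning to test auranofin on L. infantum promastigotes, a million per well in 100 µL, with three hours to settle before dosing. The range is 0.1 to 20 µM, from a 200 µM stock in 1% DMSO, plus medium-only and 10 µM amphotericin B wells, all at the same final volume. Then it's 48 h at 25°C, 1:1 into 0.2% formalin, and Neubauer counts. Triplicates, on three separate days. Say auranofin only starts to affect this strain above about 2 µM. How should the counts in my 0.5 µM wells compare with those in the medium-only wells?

I'll follow the parasites from seeding to the chamber. Each well starts at ten million per mL, and promastigotes stay largely in suspension or loosely settled. With no wash or medium change, none are discarded along the way. That density is high, so growth may level off before 48 hours and blunt a mild growth delay. This could shift the apparent IC50, but it wouldn't separate two sets of unaffected wells.

At dosing, I wonder whether DMSO could lower the counts, since the medium-only wells have none. Going from 200 µM to 0.5 µM is a 400-fold dilution, leaving 0.0025% DMSO. Promastigotes generally tolerate roughly 0.5 to 1%, so the solvent would need to be a couple of hundred times more concentrated to matter. Even the 20 µM wells contain only 0.1%. Some auranofin will bind serum proteins and other thiols, but that lowers free drug, taking it further below your threshold.

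During incubation, the cells can divide, gather into rosettes, or die and either lyse or remain intact. Formalin then halves the concentration in every well and stops motility, so intact dead cells could be counted as survivors. That could understate killing at high doses or with amphotericin B, but at a quarter of the threshold I expect no extra deaths to hide. Cells left on the well bottom or in clumps should be lost equally from both groups, provided you resuspend before sampling and again before loading the chamber.

So I expect the 0.5 µM counts to be essentially the same as the medium-only counts, around 100% of control, with scatter of roughly 10 to 20% from pipetting and counting. Your plate map works for that comparison as planned; just apply the twofold formalin correction to both.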